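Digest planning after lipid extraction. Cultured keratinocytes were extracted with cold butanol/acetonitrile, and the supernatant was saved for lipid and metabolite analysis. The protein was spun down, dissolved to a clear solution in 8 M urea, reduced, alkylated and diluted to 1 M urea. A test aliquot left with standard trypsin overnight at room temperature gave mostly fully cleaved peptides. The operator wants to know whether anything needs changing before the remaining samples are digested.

Keep the overnight digest for the remaining samples. With the urea at 1 M, add standard trypsin at 1:50 enzyme:protein, which is 2 µg per 100 µg. Incubate for 14 hours at about 23 °C, then acidify and desalt.

These conditions do cause trouble when butanol/acetonitrile has aggregated the protein onto unmodified silica beads and it is digested there. Expect that combination to identify a fifth to a quarter fewer proteins than heat-stable rapid trypsin at 60 °C for 40–60 minutes. Its cleavage figures can still look excellent, because they describe only the peptides that came off the beads. The suspected reason, which is unproven, is that trypsin cannot get into aggregates without heat or denaturant.

Although your extraction used the same solvents, your protein was fully dissolved in urea before it met the enzyme. There is no bead-bound material to leave behind, and overnight digestion works well on urea-dissolved pellets. Read the high share of fully cleaved peptides in the ordinary way, and monitor protein counts and replicate agreement as you would for any batch.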